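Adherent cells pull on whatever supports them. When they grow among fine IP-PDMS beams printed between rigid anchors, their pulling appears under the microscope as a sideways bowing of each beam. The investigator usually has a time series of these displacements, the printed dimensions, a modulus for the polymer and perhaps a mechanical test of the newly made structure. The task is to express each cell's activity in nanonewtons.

Midspan force follows from F = kδ, provided that k is measured in liquid. Immersion by itself can lower the stiffness of a slender beam roughly sixfold, whereas warming and a couple of days in medium add little. A dry test therefore exaggerates force. The size of the drop is established for only one design and should be remeasured for others.

Theory errs in the opposite direction. A wet beam can be about three times stiffer than finite elements without prestress predict, and eight times stiffer than 192EI/L³ suggests. Shrinkage tension, partly relaxed by liquid, is a plausible but untested cause. Such models should supply neither the stiffness nor a large-deflection multiplier for it.

To calibrate, orient the submerged sample so that a tipless AFM cantilever pushes along the cells' pulling direction. Its known stiffness, k_c, should lie within threefold of the beam's. Obtain S by dividing the force-curve slope on rigid substrate by the slope at midspan. For cantilever tilt θ, k = k_c/[(S − 1)cos²θ]. Verify linearity over the working range, and measure δ on live samples with one cell per beam.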